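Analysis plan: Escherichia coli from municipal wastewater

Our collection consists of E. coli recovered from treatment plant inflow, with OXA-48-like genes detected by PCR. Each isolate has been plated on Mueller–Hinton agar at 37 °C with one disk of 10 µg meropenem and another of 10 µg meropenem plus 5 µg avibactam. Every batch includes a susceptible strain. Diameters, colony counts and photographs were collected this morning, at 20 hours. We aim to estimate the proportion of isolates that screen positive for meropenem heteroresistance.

The primary outcome will be the presence of discrete E. coli colonies within the meropenem zone by 40 hours. All plates will therefore go back into the incubator today and be compared with their photographs tomorrow. Surviving cells can be slow to form visible colonies, so this morning's counts alone could understate the proportion.

Colonies at either reading will count as positive, and a zone still empty at 40 hours as screen-negative. Empty zones lacking a second reading will be classed as undetermined and retested. We will calculate positives divided by the sum of positives and screen-negatives, listing unresolved isolates separately. Isolates without a zone will be reported separately as resistant. Susceptibility categories will use only standard-time diameters.

To address drug decay, the susceptible strain's zone must stay clear for all 40 hours, or the batch will be repeated. Colonies around meropenem alone, with none around the combination, will suggest dependence on an avibactam-sensitive enzyme.

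Evidence for this duration is limited, so positives will undergo prompt population analysis profiling.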